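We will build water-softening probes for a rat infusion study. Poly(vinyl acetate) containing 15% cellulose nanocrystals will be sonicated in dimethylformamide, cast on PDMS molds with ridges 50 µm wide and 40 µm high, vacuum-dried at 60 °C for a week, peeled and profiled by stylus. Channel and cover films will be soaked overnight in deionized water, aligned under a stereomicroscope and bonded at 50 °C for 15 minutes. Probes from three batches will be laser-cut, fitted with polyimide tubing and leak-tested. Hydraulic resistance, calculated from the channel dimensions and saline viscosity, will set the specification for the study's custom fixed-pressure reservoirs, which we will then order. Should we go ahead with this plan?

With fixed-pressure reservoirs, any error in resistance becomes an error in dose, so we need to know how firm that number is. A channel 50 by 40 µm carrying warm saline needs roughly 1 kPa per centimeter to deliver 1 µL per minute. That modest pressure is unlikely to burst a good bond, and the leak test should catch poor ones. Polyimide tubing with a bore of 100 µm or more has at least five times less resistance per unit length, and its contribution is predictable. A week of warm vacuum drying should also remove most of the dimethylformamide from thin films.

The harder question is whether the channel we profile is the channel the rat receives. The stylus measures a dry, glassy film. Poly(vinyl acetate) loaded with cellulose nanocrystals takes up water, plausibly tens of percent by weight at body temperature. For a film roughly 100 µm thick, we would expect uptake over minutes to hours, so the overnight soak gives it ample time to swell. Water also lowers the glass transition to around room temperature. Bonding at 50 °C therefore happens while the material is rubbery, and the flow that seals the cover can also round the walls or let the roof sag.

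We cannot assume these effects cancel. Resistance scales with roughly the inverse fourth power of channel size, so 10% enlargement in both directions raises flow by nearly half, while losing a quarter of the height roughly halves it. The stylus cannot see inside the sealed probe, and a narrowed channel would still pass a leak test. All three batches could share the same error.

Our untested assumption, then, is that a cast groove keeps roughly its shape once sealed. Reasoning takes us only as far as doubting it, and for the rest we rely on a small amount of experimental data on this composite. When the film is just cast, dried and peeled, soaking and bonding take away at least half of the channel depth despite the swelling. We should expect our 40 µm channels to end up about 20 µm deep or shallower. That means several times the calculated resistance or more, and reservoirs that seriously underdeliver. Films that are heat-pressed on the mold hold their channels much better, although they start slightly shallower.

We should change the process before building the probes, by pressing the dried films on their molds at 90 °C for an hour and only then peeling them. We should also verify the bonded devices before ordering, cutting a few from each batch to see the remaining height and measuring flow through the others in warm saline. That measured resistance will set the reservoir pressure.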